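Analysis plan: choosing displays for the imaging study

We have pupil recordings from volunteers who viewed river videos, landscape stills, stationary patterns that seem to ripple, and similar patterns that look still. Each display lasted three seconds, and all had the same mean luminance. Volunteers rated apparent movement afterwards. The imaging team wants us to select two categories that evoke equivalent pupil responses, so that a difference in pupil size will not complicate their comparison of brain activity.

These recordings arise from a brief response common to all displays, followed from roughly 350-500 ms by one that can depend on category. An illusion may constrict the pupil and then let it recover while a landscape steadily dilates it. Discarding the opening second or two as light reflex could therefore make us select a mismatched pair.

Our primary score will be mean diameter minus prestimulus baseline over the full 0-3 s. We will also fit diameter = a + b × time over about 400-650 ms and compare b within participants, since a dip and rebound can cancel in a mean. These timings have limited support, so pilot traces will fix the interval.

A pair will qualify only if both its means and its slopes agree within prespecified margins. We will supply full traces and means for 0-2 s and 2-3 s, and state whether omitting the first second alters the selection.

Any dip will be called stimulus-specific unless the still-looking patterns, checked for contrast and spatial frequency, and the movement ratings support a perceptual cause.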